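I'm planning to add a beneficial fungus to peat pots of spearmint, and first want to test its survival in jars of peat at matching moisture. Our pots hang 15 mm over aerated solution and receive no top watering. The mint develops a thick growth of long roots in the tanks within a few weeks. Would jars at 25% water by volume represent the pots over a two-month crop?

That would probably represent only pots without a liquid connection to the tank. Once three or more roots cling together across the gap, they can act as a wick and keep peat above 70% water. Your fungus may face dry peat at first and poorly aerated, nearly saturated peat later.

1. Record pot height and confirm the gap. Look beneath the lids while the plants stay in position, because raising them can stick roots together.
2. Tally pots whose roots have not reached the liquid, enter it separately, or form an unbroken wet bundle.
3. Sample each category shortly after planting and again after establishment. Oven-dry the peat and calculate percent water as 100 × grams lost / pot volume in cubic centimetres.
4. Prepare jars at each measured level, and use the tallies to judge how much of the crop each represents. A pooled average might match hardly any real pot.

The 70% figure has little evidence behind it outside chrysanthemums, and some plants may never form bundles. To confirm wicking in mint, tease apart a few bundles and see whether those pots dry relative to untouched neighbours.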